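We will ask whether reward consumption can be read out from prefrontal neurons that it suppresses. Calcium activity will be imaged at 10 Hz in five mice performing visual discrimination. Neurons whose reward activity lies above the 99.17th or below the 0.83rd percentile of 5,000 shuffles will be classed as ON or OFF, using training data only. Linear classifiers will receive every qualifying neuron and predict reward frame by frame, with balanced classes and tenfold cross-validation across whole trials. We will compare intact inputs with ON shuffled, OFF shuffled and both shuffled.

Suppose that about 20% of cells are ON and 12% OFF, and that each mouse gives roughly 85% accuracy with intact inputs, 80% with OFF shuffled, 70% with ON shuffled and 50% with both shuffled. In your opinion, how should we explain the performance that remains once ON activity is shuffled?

A linear classifier can use a fall in fluorescence as readily as a rise, simply by giving that cell a negative weight. Calcium decay blurs the timing, but suppression of ongoing activity over seconds is readable at 10 Hz.

Could the 70% appear without any OFF information? Chance selection would put only about 0.8% of cells in that tail, against your 12%, and selection on training data with whole trials held out prevents noise from generalising. Leftover ON information or class imbalance would also survive shuffling both groups, yet that gives 50%.

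Excessive neuropil subtraction could turn nearby ON activity into artificial dips. It would have to create most of your OFF population to overturn the reading, which seems unlikely with ordinary correction, and the uncorrected traces would readily show it.

I would attribute the remaining performance to the OFF neurons, whose reduced activity predicts reward consumption at about 70% without informative ON input. The smaller loss when OFF cells are shuffled, from 85% to 80%, fits two partly redundant populations, with the larger ON group carrying more information. This shows that consumption, including its accompanying licking, can be read from suppressed neurons, though it doesn't establish that the brain uses that signal.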